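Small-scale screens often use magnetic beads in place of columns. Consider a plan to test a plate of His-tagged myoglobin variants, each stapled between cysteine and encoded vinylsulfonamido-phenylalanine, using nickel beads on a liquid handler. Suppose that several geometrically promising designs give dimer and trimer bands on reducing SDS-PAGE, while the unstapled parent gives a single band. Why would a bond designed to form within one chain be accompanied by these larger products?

Most people would first move the staple, but doing so may abandon a sound site. Any chain with an unreacted electrophile can join a free cysteine on another, and reduction does not undo the link. In stapled myoglobin, tagged nickel purification can increase such oligomers. The tag might take part, or the higher buffer pH might make cysteine more reactive, but neither explanation is established. The evidence is slight, so whether this bead protocol contributes has to be checked through a second route.

Express the affected variants without tags and purify them by cation exchange in 20 mM potassium phosphate, pH 6.0, with a gradient from 10 to 500 mM NaCl. Concentrate them, incubate overnight near pH 8.5, and exchange into neutral phosphate buffer. Then compare the two preparations on one gel.

Because this staple causes no mass change, treat with iodoacetamide before mass spectrometry. A gain of 57 Da reveals unreacted cysteine, in which case chloroacetamido-phenylalanine at 2 mM in the culture is worth trying before a new site. Do not reject any site for oligomers until it has been purified a second way.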